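# Testing whether a trait requires a two-component system

In a bacterium with many two-component systems, cassette disruption of either a kinase or its regulator can impair swarming and alter many transcripts, while disrupting both leaves swarming vigorous and expression nearly normal. Relying on matching single mutants then makes a dispensable system look required, even when complementation succeeds.

In general, a single knockout removes a function but can also leave an unpartnered protein. Complementation reverses both changes, so rescue cannot distinguish them.

The leftover protein may cause the defect through cross-talk with another system, but construct effects, such as overexpression of neighbouring genes, are also possible.

The pattern occurs with BprRS of *Burkholderia pseudomallei* K96243. It shouldn't be assumed for other kinase–regulator pairs, clean deletions or bacteria with few such systems. Even there, build the double by default before claiming a requirement. It costs one extra strain and can reverse your conclusion.

## Procedure

1. Test the double mutant alongside both singles and the parent.
2. Check that the comparison is reliable. Assay two independent isolates of the double, reading before the assay saturates. Call it normal only if its confidence interval excludes a preset meaningful defect. If results are intermediate or isolates disagree, add replicates and look for secondary mutations. If you suspect cassette effects, try unmarked in-frame deletions first.
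3. Complement defective mutants, with empty-vector controls. The whole operon on a multicopy plasmid such as pBHR1 is workable for a kinase mutant. Maintain selection, because the plasmid can be lost quickly.
4. If only the singles are defective, check whether returning each gene alone to the double recreates the defect before blaming the leftover partner. This may need a single-copy or inducible construct. If the defect returns, try phosphorylation-site variants first to probe the mechanism.
5. If you profile expression, define the candidate regulon by comparing the double with the parent, and treat changes confined to the singles as possible side effects. This can shorten the list greatly, but it does not establish direct regulation and misses targets if the system is inactive in your medium.

## Deciding what to claim

A complemented single is enough if you claim only that disrupting that gene impairs the trait. A separate double is also unnecessary if your mutant demonstrably makes neither protein and restoring both genes rescues it.

Otherwise, decide from the double. If it shares the defect and restoring both genes rescues it, the usual conclusion that the system is required stands. If it matches the parent, call the system dispensable under those conditions. If you cannot build it, report only the effect of disrupting each gene.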